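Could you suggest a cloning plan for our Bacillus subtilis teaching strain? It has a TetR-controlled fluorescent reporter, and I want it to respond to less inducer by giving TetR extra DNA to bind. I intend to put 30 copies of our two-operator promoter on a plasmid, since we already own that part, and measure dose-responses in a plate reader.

Build a second array with 60 bare operators, separated by varied 10–30 bp spacers, with no sigma factor binding elements and a terminator downstream. In E. coli, bare operators divert TetR more strongly than equally many operators in intact promoters. That makes them your best first bet, but the ranking needs checking in Bacillus.

Run dose-responses for both 60-operator designs alongside the empty backbone. Watch uninduced fluorescence, because in E. coli extra sites raise leak and eventually flatten the curve. Then shorten the stronger design to the fewest sites that give your class the sensitivity it needs.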